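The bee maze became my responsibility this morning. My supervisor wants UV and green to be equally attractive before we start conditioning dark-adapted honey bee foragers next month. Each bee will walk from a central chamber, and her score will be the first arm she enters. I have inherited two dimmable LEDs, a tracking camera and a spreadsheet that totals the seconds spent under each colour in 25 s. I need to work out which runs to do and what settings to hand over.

I should tune the LEDs until half the bees enter each colour first, and treat the spreadsheet's totals as a separate check. First entry is our score, so it has to be the calibration target.

The totals mix two behaviours. Leaving switching aside, they agree when pUV × dUV = pG × dG, with p the share entering and d the average stay. UV tends to keep bees longer, so I would end up dimming it until fewer went in. I would have guessed that UV wins the first choice, yet after a time match I should expect about two bees in three to pick green. We could mistake that for learning.

First I will fix the entry line and keep trials at 25 s. Then I will light each colour by itself and count how many entrants walk out again. Unequal leaving fractions will be my warning. A quick dash towards UV alone would not tell me what happens when green competes.

Next I will run the pair across several ratios, swapping sides. Against log ratio, I will fit both the share choosing UV first and the time index (tUV − tG)/(tUV + tG). My setting is where the first curve reaches 0.5. New bees must then give a confidence interval wholly inside 0.40 to 0.60, which will take a hundred animals or more.

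That setting ought to leave surplus time in UV, though this is untested and the retention account is unproven. I will look for myself by plotting the share of bees in each arm every second. At any ratio, curves that split and then cross mean opposing biases.

If no ratio satisfies both measures, I will propose blue and green, which can balance on both, or use measured control choices and time courses as our baseline. Either way, controls get the full training light schedule, because merely seeing a colour repeatedly can reduce its appeal.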